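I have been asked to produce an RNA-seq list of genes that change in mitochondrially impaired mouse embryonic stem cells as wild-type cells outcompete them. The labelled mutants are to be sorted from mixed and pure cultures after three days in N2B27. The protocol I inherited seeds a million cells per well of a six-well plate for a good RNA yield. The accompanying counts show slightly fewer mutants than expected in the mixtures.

My gene list will only mean something if the sorted cells are actually losing. A million cells per well is roughly 100,000/cm², and crowding tends to protect these mutants. They stay alive through the stress effector ATF4. Wild-type neighbours seem to make them take up more proline, which shuts ATF4 down. If packed wells exhaust the proline, I would be sequencing cells in which competition had largely stopped. I should get my RNA by pooling sparse wells.

First I will try 20,000 total cells/cm², about 96,000 of each genotype per well, with twofold steps above and below. Pure cultures get matching totals. The density evidence rests on one genotype and other labs' experience is mixed, so I will run the inherited condition too and see for myself.

I will feed a constant volume daily, with about 0.2 mM proline. I won't add extra to force things, since another 0.5 mM causes apoptosis even in wild-type cells alone.

Competition starts around day three, so I will count then and on day four. Expansion is final number over seeded number, and elimination is 1 − (mutant expansion mixed / mutant expansion pure). I want the highest value that leaves pure cultures healthy. If it is low, I will go sparser, watching for poor growth.

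Before booking the sorter, I need to see day-three ATF4 high in mutants alone and low in mixed mutants. Withdrawing proline for 48 hours from day one should bring back ATF4 and survival while differentiation continues, and half the usual proline should bring back killing. Halofuginone should also rescue them by activating the starvation response. I will use 20 nM, as 10 nM may be too little.

Depletion in dense wells is still an inference, and mutants might also shelter one another. I will measure proline in spent medium and test whether replenishing it restores elimination. Libraries come once I have a density that works.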